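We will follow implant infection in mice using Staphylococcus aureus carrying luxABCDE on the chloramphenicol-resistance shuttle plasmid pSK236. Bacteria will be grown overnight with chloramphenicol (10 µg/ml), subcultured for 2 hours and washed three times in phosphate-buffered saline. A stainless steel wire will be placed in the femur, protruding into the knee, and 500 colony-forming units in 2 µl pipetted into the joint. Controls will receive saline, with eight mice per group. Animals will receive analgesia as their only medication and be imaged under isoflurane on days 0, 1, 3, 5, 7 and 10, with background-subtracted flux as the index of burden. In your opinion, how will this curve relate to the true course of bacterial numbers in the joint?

Light requires bacteria that both retain the reporter and are metabolically active. Chloramphenicol selection ends at inoculation, and pSK236 relies on a rolling-circle staphylococcal replicon whose inheritance can be unreliable with a large, costly insert. Growth from 500 organisms to millions takes at least 11–14 generations, and replacement of bacteria killed by the host adds more. As a rough illustration, a combined loss and growth disadvantage of 3% per generation leaves about 65% luminous after 14 generations and 20% after 50. That would barely obscure the initial rise but would materially distort the later curve.

Slow growth and limited oxygen in implant biofilm also reduce light per living cell, adding error in the same direction.

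Flux should therefore follow the early expansion, from near background on day 0 to a likely peak around days 3–5, then increasingly underestimate burden. It will probably fall by days 7–10 even while bacterial numbers remain high, so the decline cannot be read as clearance. Sizing the gap requires early and late cultures of joint tissue and sonicated wires, plated with and without chloramphenicol and imaged for luminous colonies. A chromosomal lux reporter would prevent plasmid loss, though not metabolic dimming.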